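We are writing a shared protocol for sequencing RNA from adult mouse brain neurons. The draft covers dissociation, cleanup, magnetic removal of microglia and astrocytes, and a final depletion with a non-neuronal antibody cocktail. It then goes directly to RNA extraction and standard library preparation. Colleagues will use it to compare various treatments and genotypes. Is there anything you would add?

I would require a pilot before each project. Depletion keeps all poorly labeled cells, so changes in cell mixture can pass for gene regulation. Purity can exceed 90%, but performance is inconsistent between laboratories for unknown reasons.

Have users measure neuronal Map2 and Tubb3 by RT-qPCR, together with the markers below, and apply these rules.

- If other cell markers are low, keep the separation as written.
- If Pecam1 and Cldn5 reveal endothelium, supplement the anti-biotin beads with about 10 µL of CD31 MicroBeads per brain. Neither earlier glial selection targets these cells.
- If Olig2 reveals oligodendrocytes, try depleting with anti-O4 MicroBeads before cocktail labeling.

These remedies have limited support, so users should verify that the unwanted markers fall and that enough neurons remain.

Make the library choice conditional too. A preparation may contain anywhere from about 25,000 cells to half a million or more. When the measured RNA is short of the roughly 100 ng that standard libraries need, every fraction being compared should go through one low-input method.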